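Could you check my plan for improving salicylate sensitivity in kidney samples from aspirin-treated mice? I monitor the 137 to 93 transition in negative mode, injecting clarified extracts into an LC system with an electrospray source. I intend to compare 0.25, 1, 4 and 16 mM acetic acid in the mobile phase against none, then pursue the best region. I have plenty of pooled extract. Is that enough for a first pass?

A hasty review would reject your fourfold steps and spend injections on a fine grid you do not yet need. Wide steps are risky when peracetic acid is added to sprayed norharmane for MALDI. There, signal follows the size and evenness of crystals on tissue, and a benefit around 5 mM becomes a loss by 10 mM.

Your salicylate enters an electrospray source in solution, so no matrix coating has to crystallize. Acetic acid generally changes ionization and retention gradually, which makes a geometric series a sensible first pass.

Go ahead with the levels you listed. Equilibrate the column at each, then inject the same pooled extract three times, along with a blank. Compare peak area, signal-to-noise ratio, retention and peak shape. Repeat the first condition at the end to check for drift. Choose a level that gives strong, repeatable response with acceptable chromatography, adding an intermediate point only if the trend calls for it. Then check ion suppression and calibrate with your internal standard as you normally would.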